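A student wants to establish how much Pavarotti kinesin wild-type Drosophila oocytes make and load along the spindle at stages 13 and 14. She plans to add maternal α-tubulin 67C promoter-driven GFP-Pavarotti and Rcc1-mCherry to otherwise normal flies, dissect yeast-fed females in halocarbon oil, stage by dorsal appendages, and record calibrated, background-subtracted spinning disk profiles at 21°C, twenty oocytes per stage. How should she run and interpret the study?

The first thing to consider is what the GFP signal counts. The 67C promoter is a strong maternal promoter, so the amount of GFP-Pavarotti reflects the construct's regulatory sequences and insertion site. Meanwhile, both native gene copies keep making Pavarotti that she cannot see. Calibration can convert brightness into GFP molecules, but it cannot recover the native amount, which could easily differ severalfold.

The added kinesin also changes the spindle measurement. It can dimerize with native Pavarotti and compete for its partner Tumbleweed and for microtubule overlaps. If those sites are limiting, GFP reports an unknown share of the load. If they are not, extra protein can raise the load. Continued transgene expression could even produce a rise from stage 13 to 14 that normal oocytes never show. Since amount is her question, this is enough to change the answer.

The other components worry me less. Rcc1-mCherry could raise Ran-GTP around the chromosomes, but a large effect is unlikely if spindles look normal. Yeast feeding mainly boosts egg production, 21°C is comfortable, and halocarbon oil limits drying while admitting oxygen and avoiding hypotonic activation. Prompt imaging of uncompressed oocytes should be fine.

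As planned, she would learn where added GFP-Pavarotti goes, but not how much Pavarotti wild-type oocytes make or load. She should tag the endogenous pav locus and confirm that homozygotes are fertile, with normal spindles and protein levels matching untagged flies. She can then use her staging and imaging plan, integrating over the spindle volume against a GFP standard at comparable depth. For total abundance, she should run quantitative anti-Pavarotti blots against recombinant standards on staged wild-type oocytes with follicle cells removed. Any stage difference in the spindle profile should be checked by immunostaining untagged oocytes.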